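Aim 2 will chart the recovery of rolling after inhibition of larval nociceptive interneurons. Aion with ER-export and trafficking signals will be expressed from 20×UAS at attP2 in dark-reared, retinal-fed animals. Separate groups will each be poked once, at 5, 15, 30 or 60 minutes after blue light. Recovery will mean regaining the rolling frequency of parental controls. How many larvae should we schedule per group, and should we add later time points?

Review. Sensitisation from repeated poking is the obvious objection to such a time course, but each larva is tested only once.

The sample size and schedule depend on something else, namely that animals carrying a well-delivered, abundantly made tool are normal while it is idle. Improving delivery cuts the amount required. Beyond that amount, a tool can impose a deficit of its own, which won't fade when its intended action ends.

These larvae would be recovering towards an already depressed level of rolling, while being judged against unaffected parents. The curve could flatten below the target, and the applicants would infer persistent inhibition or incomplete reversal. More animals would only make that gap more convincing, and later time points can't be expected to close it.

The line should therefore be settled before the numbers. Trafficking-enhanced Aion requires less expression than its parent, and in these cells 20×UAS impairs nociception ahead of any activating light. The reason is unresolved, but 5×UAS is sufficient to silence. I ask for a 5×UAS line at the same site, and a pilot comparing unilluminated, retinal-fed larvae with parental and no-retinal controls. If those agree, calculate group sizes from that line's lit and unlit rolling frequencies. Include unlit siblings at every time point, and extend the schedule beyond 60 minutes if the new line has not yet returned to their level.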